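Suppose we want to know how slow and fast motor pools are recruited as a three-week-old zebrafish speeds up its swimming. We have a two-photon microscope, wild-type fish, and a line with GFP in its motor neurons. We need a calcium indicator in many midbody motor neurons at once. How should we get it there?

You might dissect down to the nerves, but in 4–6-day-old larvae that delicate surgery is unnecessary. Anesthetize, skin both sides of the midbody, bathe the intact muscle for an hour in 50 µg/mL acetoxymethyl (AM) ester dye, and wash. With Rhod-2 AM, roughly 85% of nearby motor neurons load, and about 5% of labeled cells are off target.

Our fish are older, so we will first try Rhod-2 in a few GFP animals and count overlap. If labeling approaches those larval figures, we will keep the muscle and record with Calcium Green-1 AM.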